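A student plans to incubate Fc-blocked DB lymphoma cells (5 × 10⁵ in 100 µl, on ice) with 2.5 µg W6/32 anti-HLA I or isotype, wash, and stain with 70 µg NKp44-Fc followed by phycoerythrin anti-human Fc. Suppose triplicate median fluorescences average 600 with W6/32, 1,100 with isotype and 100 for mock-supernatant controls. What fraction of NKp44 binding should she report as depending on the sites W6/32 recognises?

Let's subtract background first. We have 1,000 units of binding with isotype and 500 with W6/32, and we need to ask whether any step distorts that ratio.

Is there enough blocker? We have about 10¹³ antibody molecules in 2.5 µg, at roughly 170 nM. Even allowing a million HLA molecules per cell, we have only 5 × 10¹¹ targets, so the antibody is in twentyfold excess and well above its likely dissociation constant. Washing and adding concentrated NKp44-Fc should uncover few sites, because bivalent antibody leaves slowly in the cold. Ice also suppresses capping and internalisation.

What else could the secondary see? It could bind a human IgG Fc block or surface immunoglobulin on these B cells, but both contribute to the mock value, which is only 100 and is subtracted. It could also recognise mouse W6/32, which coats the cells as the isotype does not, and so hide some inhibition. That should be small with a secondary adsorbed against mouse IgG, and a mock tube containing W6/32 would confirm it.

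Finally, a bound antibody is bulky and can cover neighbouring surfaces. That limits our claim about direct contact with its epitope, but leaves the measured inhibition intact.

We would have her report about 50%, calculated as (1,100 − 600)/(1,100 − 100), and describe it as the fraction of NKp44-Fc binding blocked by W6/32 under these conditions.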